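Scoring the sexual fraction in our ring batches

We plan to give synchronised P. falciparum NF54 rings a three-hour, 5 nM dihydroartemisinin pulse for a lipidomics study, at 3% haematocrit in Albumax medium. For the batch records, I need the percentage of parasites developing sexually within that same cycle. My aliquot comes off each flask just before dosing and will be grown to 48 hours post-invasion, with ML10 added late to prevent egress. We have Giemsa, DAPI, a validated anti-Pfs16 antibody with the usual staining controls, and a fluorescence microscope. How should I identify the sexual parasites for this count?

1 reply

It depends on what the sexual parasites will look like at 48 hours. They will be stage I gametocytes, rounded cells with a single nucleus, which Giemsa cannot reliably separate from trophozoites. Pfs16 becomes detectable roughly 24 to 30 hours after invasion, so your harvest leaves some 18 hours of margin, comfortably more than the age spread of a well-synchronised batch.

Dihydroartemisinin can stall rings and alter sexual conversion, but your aliquot never meets the drug. Albumax medium can raise commitment because it is poor in lysophosphatidylcholine, but that is a real property of the batch and belongs in the record. Any naturally lagging asexual cells would inflate a count based on single nuclei alone, and the antibody takes care of those.

The denominator could matter much more, since one round of reinvasion would dilute your percentage severalfold. ML10 holds mature schizonts inside their red cells without stopping young gametocytes from developing, so each original ring still counts as one parasite, however many nuclei it now has. Some of those schizonts will be committed to producing sexual progeny, but those progeny belong to the next cycle, outside your question. Gametocytes carried over from earlier cycles will also stain, but they will be at least four days old and recognisable by their half-moon or elongated shape.

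That leaves ordinary counting error. If the true fraction were 5%, scoring 1,000 parasites would give about 50 positives and a 95% interval of roughly 3.6 to 6.4%, which is plenty for a batch record.

I would use anti-Pfs16 with DAPI on the 48-hour sample. Score rounded or slightly pointed, Pfs16-positive cells with one nucleus as sexual, and divide by all parasites of that generation, counting each schizont once and leaving obviously older gametocytes out of both totals. I am confident that this will give you the pre-treatment sexual fraction with the reagents and controls you already have.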